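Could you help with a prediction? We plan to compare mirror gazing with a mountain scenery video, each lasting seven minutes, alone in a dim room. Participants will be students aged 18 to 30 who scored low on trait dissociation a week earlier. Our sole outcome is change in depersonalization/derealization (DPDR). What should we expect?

Reply: Your baseline involves a real activity, so I first asked whether it could mimic the treatment. Drug solvents can do that in infected mice, easing disease and leaving the drug less to improve.

Such masking needs the control to move your measure in your participants. Nature videos raise DPDR in average and high dissociators, for whom reading an article appears preferable. In low dissociators the recognised rise is in absorption, which you aren't scoring.

Your recruits are all low scorers, so expect little DPDR change with the video. The mirror may do little too, since these people often respond weakly. Keep the video and compare the changes as planned, applying your conclusion to low dissociators.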